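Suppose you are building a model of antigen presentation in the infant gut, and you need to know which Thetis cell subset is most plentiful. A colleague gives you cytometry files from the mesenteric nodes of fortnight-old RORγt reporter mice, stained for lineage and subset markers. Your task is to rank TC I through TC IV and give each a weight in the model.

Your ranking depends on how you count TC I. Start all four subsets from a RORγt-positive gate and you lose approaching half of TC I, the weakest expressers, which inflates everyone else's share. Even fate mapping misses most of those lost cells. So give TC I their own branch. Among live CD45+ singlets lacking lineage markers and CXCR6, count every MHCII-high NCAM1+ cell, ignoring the reporter. Keep RORγt gating for TC II–IV, make sure no cell is counted twice, and divide each subset's count by the new sum to get your weights.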